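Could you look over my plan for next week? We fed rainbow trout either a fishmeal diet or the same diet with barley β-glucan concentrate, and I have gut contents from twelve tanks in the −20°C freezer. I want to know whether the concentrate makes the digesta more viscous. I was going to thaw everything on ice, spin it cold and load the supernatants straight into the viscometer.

Add a heating step, because freezing and thawing can conceal virtually all of β-glucan's thickening, leaving you with a false negative. Divide each supernatant in two. Give one part 10 minutes at 80°C in a sealed tube, then mix and cool it. Read both parts at matching temperature and shear rate, and report both. Heat your controls too, since they also thicken, and calculate the effect as heated supplemented minus heated control. This shows recoverable thickening, which may differ from viscosity inside a trout, so check against fresh digesta if you can.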